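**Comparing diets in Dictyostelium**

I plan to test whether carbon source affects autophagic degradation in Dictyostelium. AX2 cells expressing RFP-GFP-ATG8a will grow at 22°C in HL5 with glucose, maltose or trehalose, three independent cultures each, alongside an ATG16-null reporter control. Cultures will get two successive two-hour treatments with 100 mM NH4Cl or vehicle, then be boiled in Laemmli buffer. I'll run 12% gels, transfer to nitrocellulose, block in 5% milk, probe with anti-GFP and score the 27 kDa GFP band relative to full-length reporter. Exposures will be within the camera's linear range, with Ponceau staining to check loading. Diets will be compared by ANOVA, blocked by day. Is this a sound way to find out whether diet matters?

My starting point is what happens to this reporter when it reaches a lysosome. The intact protein is roughly 70 kDa. Its ATG8a portion is readily digested, while both fluorescent proteins are comparatively resistant. With a single GFP tag, removing ATG8a leaves the familiar 27 kDa band. Here it can leave joined RFP-GFP at roughly 55 kDa, and free GFP appears only after a further cut between the tags.

That intermediate has undergone autophagic delivery, yet it appears in neither your numerator nor your denominator. If the sugars alter lysosomal acidity or protease activity, they could shift material between the 55 and 27 kDa forms while delivery stays constant. Linear exposures and even loading would not expose that mistake. Boiling can also break RFP at its chromophore, producing a shortened reporter near the intermediate, so I would not identify these bands by size alone.

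I wondered whether ammonium chloride would suppress the signal altogether. However, Dictyostelium lysosomes are very acidic, and partial neutralisation helps preserve fragments that would otherwise be destroyed. The high, repeated dose therefore makes sense, although slowing proteolysis could also leave more of the intermediate. Cleavage unrelated to autophagy should show up in the ATG16-null cells, and direct boiling limits digestion after lysis. Maltose and trehalose both yield glucose, but that is part of how those diets work. A 12% gel and nitrocellulose should retain all the relevant fragments.

I am fairly confident that scoring only the 27 kDa band risks confusing altered fragment processing with altered autophagic degradation, though I cannot predict how much intermediate will accumulate. I would keep the cultures and treatments and make two changes. First, image whole lanes and identify the RFP-GFP fragment using anti-RFP and its dependence on ATG16. Second, score both autophagy-dependent fragments together as a fraction of total anti-GFP signal, with and without ammonium chloride, reporting each band too so that a shift between them remains visible.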